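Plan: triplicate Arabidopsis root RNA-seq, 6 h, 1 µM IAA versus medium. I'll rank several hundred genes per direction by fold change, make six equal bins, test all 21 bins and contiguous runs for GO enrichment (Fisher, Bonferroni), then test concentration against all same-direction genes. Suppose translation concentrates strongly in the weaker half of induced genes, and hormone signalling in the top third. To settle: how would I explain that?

The natural reading is that auxin induces different functions by characteristically different amounts. Hormone-response genes such as Aux/IAAs and GH3s include direct ARF targets that can rise steeply from low baselines and provide feedback. Ribosomal proteins and translation factors are already abundantly expressed, so a modest, coordinated rise fits increased biosynthetic capacity, plausibly as lateral root formation begins.

Six bins is an arbitrary choice, which would matter if an enrichment depended on a few genes beside one boundary. Here, however, the signals span three bins and two bins at opposite ends of the ranking, and testing every contiguous run recovers groups that straddle a cut. Using five or eight bins would shift the edges and P values somewhat, but could not move translation genes to the top. The comparison with all induced genes also establishes concentration beyond general enrichment.

The reading therefore holds: at six hours, auxin induces hormone-signalling genes strongly and translation genes modestly, with “half” and “third” describing approximate ranges.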